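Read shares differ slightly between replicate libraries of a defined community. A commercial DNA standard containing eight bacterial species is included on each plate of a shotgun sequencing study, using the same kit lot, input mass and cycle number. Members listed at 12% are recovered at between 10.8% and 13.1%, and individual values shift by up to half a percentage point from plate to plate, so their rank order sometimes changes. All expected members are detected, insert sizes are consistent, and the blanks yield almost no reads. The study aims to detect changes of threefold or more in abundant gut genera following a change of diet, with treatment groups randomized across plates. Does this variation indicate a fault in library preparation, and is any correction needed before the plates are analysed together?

No, this looks like normal technical variation, and the plates can be analysed together without correction. Recovering 10.8% to 13.1% against a nominal 12% puts you within about 10% of the expected values, which is good for shotgun sequencing. Small, consistent offsets can come from GC bias, read assignment and the manufacturing tolerance of the standard itself. Members with the same nominal abundance will naturally swap ranks.

A shift of half a percentage point is only about 1.04-fold, far below your threefold target, and randomization protects against confounding plate with diet. Correction factors derived from eight species would not transfer reliably to other gut genera and could add noise.

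I would proceed as follows:

1. Process all plates with the same pipeline, database version and filtering settings.
2. Include plate as a covariate, as routine for this design, and account for subject if individuals were sampled repeatedly.
3. Use a method suited to compositional data, such as ANCOM-BC2, since a large rise in one genus lowers the shares of the others.
4. Keep plotting the standard by plate, and report its range as evidence of reproducibility. Investigate if a future plate falls well outside that range, loses a member or shows substantially more reads in its blank.

A DNA standard does not test extraction, so if you still have samples to extract, an aliquot of pooled stool or a whole-cell standard in each batch is a useful addition. Nothing here calls for repeating any libraries.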